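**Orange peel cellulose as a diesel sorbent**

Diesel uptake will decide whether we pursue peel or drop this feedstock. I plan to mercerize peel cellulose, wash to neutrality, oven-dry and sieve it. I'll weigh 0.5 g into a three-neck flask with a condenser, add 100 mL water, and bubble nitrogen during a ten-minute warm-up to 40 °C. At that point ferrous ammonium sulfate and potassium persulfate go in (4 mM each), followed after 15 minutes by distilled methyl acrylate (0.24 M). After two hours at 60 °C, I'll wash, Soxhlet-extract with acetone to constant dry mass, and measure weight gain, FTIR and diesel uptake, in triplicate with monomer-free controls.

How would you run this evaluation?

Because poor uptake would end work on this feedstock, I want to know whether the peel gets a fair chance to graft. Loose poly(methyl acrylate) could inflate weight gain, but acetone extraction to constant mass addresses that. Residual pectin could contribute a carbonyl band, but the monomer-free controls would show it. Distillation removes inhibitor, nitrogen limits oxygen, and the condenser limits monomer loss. Those measures protect the chemistry in solution, but will the fibre be open to it? Cellulose dried from a swollen state tends to hornify, meaning that its pores collapse and are held shut by hydrogen bonds. Having been mercerized therefore does not guarantee that it is still accessible. Here it goes from oven-dry powder to initiation in ten minutes, and I have no grounds to assume that it reswells so quickly.

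If it does not, grafting will be confined largely to the outer surfaces, and polymer formed in the water will be lost during extraction. The product would remain mostly hydrophilic and could hold little diesel. Replicates and monomer-free controls would all share the same drying history, so none would identify the cause.

I would give the fibre 24 hours of gentle stirring in its 100 mL of reaction water at room temperature, then follow the planned sequence. An unsoaked set run in parallel would show how much swelling matters, and I would not drop peel on the unsoaked result.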